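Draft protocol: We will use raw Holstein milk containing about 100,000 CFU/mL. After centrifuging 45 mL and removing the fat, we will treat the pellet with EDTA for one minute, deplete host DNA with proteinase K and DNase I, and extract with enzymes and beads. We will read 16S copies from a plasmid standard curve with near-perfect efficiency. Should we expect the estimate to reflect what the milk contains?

Comments: The sample passes through a step that the standard never meets, in which the target is pressed together with its surroundings. Loosening such a mass afterward need not be equivalent to preventing it, and a clean standard cannot reveal the cost.

Your bacteria will land in clotted casein, whose residue probably gets in the way of proteinase K. Expect Ct values about 1.6–2 cycles above those from milk given EDTA before spinning. With doubling in every cycle, that means three- to fourfold fewer apparent copies, however good the curve looks. You would underestimate the load, on top of any other extraction losses.

The chelator belongs in the liquid milk, even if the pellet dose looks sufficient on paper. Revise the opening as follows.

1. Combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Centrifuge for 20 minutes at 13,000 × g and 4 °C.
3. Confirm that the pellet is unclotted before starting host depletion.
4. Use this order for every sample.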